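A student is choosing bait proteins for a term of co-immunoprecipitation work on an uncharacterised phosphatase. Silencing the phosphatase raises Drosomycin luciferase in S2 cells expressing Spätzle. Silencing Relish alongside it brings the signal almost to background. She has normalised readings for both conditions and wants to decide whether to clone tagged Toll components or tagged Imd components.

The usual reasoning assigns Relish to Imd and so picks Imd baits. Its flaw is that Spätzle-induced Drosomycin activity in S2 cells itself needs Relish as well as Dorsal, although PGRP-LC, Imd, Tab2 and Kenny are dispensable.

If the output requires Relish, removing Relish should collapse it whichever pathway the phosphatase restrains. Her double knockdown therefore cannot choose between them. A useful test must remove something the pathways do not share, which leads to their adaptors, MyD88 and Imd.

1. She should first calibrate her cells, since findings vary among laboratories. She introduces reporter, actin-driven normaliser, Spätzle construct and dsRNA together, testing MyD88, Dorsal, Relish, Dif, PGRP-LC, Imd, Tab2 and Kenny. She includes induced and uninduced GFP dsRNA wells and reads at about 48 hours.
2. Dividing reporter by normaliser gives R, which corrects for transfection differences. Percent activity is then 100 × R(knockdown) / R(induced GFP). The first three knockdowns should approach the uninduced value, while the others should largely preserve induction.
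3. An ineffective dsRNA would also preserve induction, so the Imd-side dsRNAs must suppress an Attacin A reporter stimulated for four hours with heat-killed E. coli. If the upstream ones also lower the Spätzle response, she should investigate unintended Imd stimulation.
4. The deciding experiment is to co-silence the phosphatase with MyD88 and, separately, with Imd. An increase that needs MyD88 but survives Imd knockdown favours Toll baits. An increase that needs Imd gives her a reason to try Imd baits.
5. Suppression shows that an adaptor is needed without placing the phosphatase above it, because a downstream inhibitor may restrain basal signalling from that adaptor. Her baits should therefore include downstream components.
6. Finally, she should confirm the phosphatase's role in flies, using several target genes with and without infection. The Dorsal and Relish requirement should not be carried over to adults, where Dif is the main Toll effector.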